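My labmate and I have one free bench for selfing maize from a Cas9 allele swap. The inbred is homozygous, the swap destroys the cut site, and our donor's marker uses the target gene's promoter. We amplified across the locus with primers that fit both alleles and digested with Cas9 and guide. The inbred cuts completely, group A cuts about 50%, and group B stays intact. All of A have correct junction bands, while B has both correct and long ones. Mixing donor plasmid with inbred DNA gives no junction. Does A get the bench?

B gets it, long bands included, and A fills any gaps. Your mixing control only addresses PCR artifacts. Donor that recombined through the shared sequences and integrated randomly contains a real junction, so A's pattern often means that, or edits that never reach the gametes. Complete resistance probably identifies plants where Cas9 was active enough, early enough, to yield inherited replacement. Long junctions can be true targeting finished by end joining. Evidence is limited, and B could carry only mutations, so genotype a dozen offspring each and see whether the junction segregates with the target.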